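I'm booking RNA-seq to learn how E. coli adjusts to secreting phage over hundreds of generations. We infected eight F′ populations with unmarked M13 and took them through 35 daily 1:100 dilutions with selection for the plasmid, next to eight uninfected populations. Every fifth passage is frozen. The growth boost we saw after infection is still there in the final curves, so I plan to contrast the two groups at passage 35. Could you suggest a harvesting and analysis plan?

Hold the booking until you know which populations still secrete phage. Under your regime M13 can disappear from the majority, probably through uninfected daughters, despite plasmid selection and the initial boost. Quick growth can persist afterward, so your contrast might largely compare two phage-free groups.

1. Regrow all sixteen endpoints, filter them, and drop 2 µl of each filtrate onto susceptible ancestor in 0.7% soft agar. Check negatives by PCR for nonproducing genomes, and date any losses using your archive.
2. If too few producers remain, repeat the evolution with roughly 1% uninfected ancestor added to both groups daily. Each well gets 196 µl of medium, 2 µl of passaged culture and 2 µl of a hundredfold-diluted overnight started from frozen ancestor. Correct for unequal densities, and assay filtrates every five passages.
3. Confirm production again at harvest. A positive spot doesn't reveal what share of cells is infected, so also test individual colonies before interpreting bulk expression.
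4. Harvest at matched exponential-phase densities, and compare verified producers with controls from the same regime, treating each population as one replicate.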